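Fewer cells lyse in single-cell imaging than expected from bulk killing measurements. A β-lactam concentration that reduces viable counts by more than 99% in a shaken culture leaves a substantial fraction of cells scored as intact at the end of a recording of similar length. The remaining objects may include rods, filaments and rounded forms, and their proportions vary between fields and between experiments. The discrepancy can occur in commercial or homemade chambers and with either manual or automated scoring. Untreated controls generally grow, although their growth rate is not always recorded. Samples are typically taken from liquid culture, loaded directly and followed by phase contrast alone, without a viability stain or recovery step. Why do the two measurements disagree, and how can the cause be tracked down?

Most likely, many of the intact cells are already dead. Plating measures the ability to form a colony, whereas phase contrast shows only whether a cell has kept its shape and contents. Filaments and rounded cells may never divide again, or may burst on dilution and plating.

The quickest test is to sample the treated flask at the usual endpoint, plating one portion and imaging another. Compare intact cells per millilitre with the starting count, since fully lysed cells disappear. If intact cells far outnumber colonies, the readouts explain the gap. If the flask cells have nearly all lysed, the chamber is protecting them.

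In that case, suspect slower growth first, because β-lactam lysis tracks growth rate. Cool samples, poor oxygen supply, crowding and loading stress all contribute. Use cultures at an OD600 of about 0.2, load sparsely, check the temperature at the sample and allow one or two doublings before adding drug. The doubling time should be close to that in the flask.

Next comes poor drug delivery, particularly if survivors are dividing rods in crowded fields or far from the inlet. Use fresh antibiotic, perfuse continuously and confirm arrival with a tracer dye. If growth and delivery are both normal, confinement or high osmolarity may be stabilising rounded cells, so use the same medium throughout and try a deeper chamber.

Check the scoring as well. Follow every cell present at drug addition, recording lysed, intact and lost separately, and review some tracks by eye, because pale ghosts are easily counted as intact. In perfused chambers, some rounded objects may be bulges that flow has detached, which can persist without growing, so trace them back and score the parent cell separately.

On the next run, add propidium iodide at about 1 µg/mL at the end, then perfuse drug-free medium for three to four hours. Staining reveals damaged membranes, but only repeated division shows survival. Follow several hundred cells, since 99% killing leaves only a handful. If far more than 1% regrow despite matched growth and dosing, plate the flask sample on osmotically supportive agar to see whether plating itself kills them.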